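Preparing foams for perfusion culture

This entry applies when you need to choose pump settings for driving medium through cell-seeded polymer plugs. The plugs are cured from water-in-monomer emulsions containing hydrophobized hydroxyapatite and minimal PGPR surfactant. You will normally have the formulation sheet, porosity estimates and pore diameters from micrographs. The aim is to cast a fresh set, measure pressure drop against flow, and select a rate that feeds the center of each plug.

Cast the plugs with the surfactant added just before the last water portion. Flow requires connected pores, which neither porosity nor pore diameter guarantees.

1. Disperse initiator and 8.5 wt% particles in the monomers. Withhold PGPR, because its presence now can stop a stable emulsion from forming.
2. Divide 1% w/v calcium chloride solution, about 68% of the total volume, into thirds. Shake in two, one at a time. A centrifugal mixer that handles surfactant emulsions may not emulsify this mixture.
3. Add PGPR at 2.5 wt% of monomer, diluted in an equal mass of reserved monomer. Most particles are probably anchored by now.
4. Shake in the remaining third and cure. This water is thought to create new surface for the PGPR, whereas dosing a finished emulsion can leave pores sealed.
5. Examine a fractured plug by electron microscopy for windows before measuring flow. Evidence for this order is qualitative and varies among laboratories, so include plugs given the same dose first and last. Base pump settings only on demonstrably open plugs.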